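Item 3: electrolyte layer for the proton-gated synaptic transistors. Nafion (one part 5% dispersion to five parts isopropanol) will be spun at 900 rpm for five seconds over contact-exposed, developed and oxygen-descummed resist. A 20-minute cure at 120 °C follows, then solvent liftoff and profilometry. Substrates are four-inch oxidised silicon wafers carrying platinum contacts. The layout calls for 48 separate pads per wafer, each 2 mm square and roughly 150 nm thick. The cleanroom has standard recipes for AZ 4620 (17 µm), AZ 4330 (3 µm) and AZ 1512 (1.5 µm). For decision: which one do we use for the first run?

On thickness alone, a 150 nm film would lift off comfortably with AZ 1512, which is ten times taller, and 2 mm pads make no demands on resolution. That rule assumes the resist survives deposition, though, and you are covering it with a liquid that is mostly isopropanol. All three are novolac positive resists, which lower alcohols attack after an ordinary softbake. Five seconds at 900 rpm will probably leave the wafer wet, so the attack continues after the spin. A 1.5 or 3 µm layer could be breached or mixed into the Nafion, leaving nothing to separate the pads. AZ 4620 has similar chemistry, but 17 µm gives you far more to lose.

The dilution points the same way. Your mixture is only about 0.4% solids by volume, so 150 nm of dry Nafion requires roughly 40 µm of liquid. A flat surface will retain much less at that speed. Deep openings should hold more than shallow ones, although even the thickest resist may give pads below target.

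What would the thick resist cost you? Its sidewalls will probably round during the 120 °C cure, but several microns of edge movement hardly matter on these pads. The cure may slow stripping, though it is generally too mild to crosslink the resist heavily, and platinum and oxide tolerate a longer soak. Raised rims are possible, but should occupy little of each pad. Those drawbacks are smaller than the risk of losing the pattern altogether.

Use AZ 4620, and take one wafer through to the planned profilometry before coating any others. If the pads are separate and their centres are near 150 nm, continue. If they are clean but thin, reduce the isopropanol dilution. If they are bridged or smeared with dissolved resist, move to an alcohol-resistant mask such as a parylene peel-off stencil, since neither thinner resist is likely to do better.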